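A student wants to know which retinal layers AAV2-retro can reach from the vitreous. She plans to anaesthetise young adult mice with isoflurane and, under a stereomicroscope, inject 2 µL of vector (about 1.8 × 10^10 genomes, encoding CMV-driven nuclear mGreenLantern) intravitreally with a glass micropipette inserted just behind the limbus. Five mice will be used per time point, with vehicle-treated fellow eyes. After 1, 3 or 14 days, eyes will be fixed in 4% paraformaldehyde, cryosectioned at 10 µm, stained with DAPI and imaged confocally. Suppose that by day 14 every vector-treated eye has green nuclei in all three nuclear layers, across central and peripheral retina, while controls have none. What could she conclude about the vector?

Vector injected into the vitreous spreads over the inner retinal surface. It must cross the inner limiting membrane to reach the ganglion cell layer, then penetrate further to transduce cells of the inner and outer nuclear layers. CMV is active in many retinal cell types, and the nuclear reporter marks the cell bodies of transduced cells, so their layer can be read against DAPI without confusion from labelled processes.

Could a pipette inserted too deeply have delivered vector beneath the retina and labelled photoreceptors directly? That would typically give strong outer retinal labelling centred on a bleb or needle track, fading with distance and varying between eyes. Here, all three layers are labelled in both central and peripheral retina in all five eyes. Misplacement would have to produce a near-total detachment every time, unnoticed under the stereomicroscope, which is not a credible explanation for this pattern. The blank fellow eyes also argue against autofluorescence or an injection injury mimicking the signal.

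She can conclude that, at about 1.8 × 10^10 genomes per eye, intravitreal AAV2-retro transduces cells in the ganglion cell, inner nuclear and outer nuclear layers of young adult mice, with widespread expression by day 14. Because the outer nuclear layer consists of rod and cone nuclei, the vector's reach from the vitreous extends to photoreceptors. The day 1 and day 3 eyes will show whether expression is already detectable at those times.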